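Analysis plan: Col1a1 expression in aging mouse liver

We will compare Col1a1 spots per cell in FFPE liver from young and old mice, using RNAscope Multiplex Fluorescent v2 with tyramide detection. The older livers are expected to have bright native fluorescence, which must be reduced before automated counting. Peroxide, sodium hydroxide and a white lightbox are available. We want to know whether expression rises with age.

A hasty count could mistake weak staining for low expression if the slides were bleached during pretreatment. Alkaline peroxide before hybridization makes staining worse, although this rests on informal experience and has no confirmed cause. Untreated slides can mislead too, because autofluorescent specks may be scored as transcripts.

We will therefore complete hybridization and AMP1–3, rinse in PBS, and illuminate the slides for 30 minutes in 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Thorough rinses in sterile deionized water and wash buffer will precede the HRP reagents and dyes.

That sequence yields countable spots in human kidney tumors, but its suitability for mouse liver remains to be shown. Adjacent sections from both ages will receive mouse Polr2a or negative control dapB probes, with and without bleaching. Holding imaging and analysis settings constant, we will subtract dapB from Polr2a spots per cell within each condition.

If corrected counts fall, we will shorten the bleach at the same position and retest. We will compare ages once background is lower, counts are preserved and dapB is clean.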